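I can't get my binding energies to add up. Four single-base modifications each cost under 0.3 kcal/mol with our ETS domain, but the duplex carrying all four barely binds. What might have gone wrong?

My first suspect is the quadruply modified duplex itself, though real coupling is quite possible. Your singles add up to at most 1.2 kcal/mol, or about eightfold in Kd at room temperature. If an eightfold loss would put you near the top of your titration, or make the complex fall apart in a gel, nothing may be wrong. Errors of 0.15 kcal/mol on each single would also leave at least 0.3 on the sum.

If the loss is far larger, check annealing first. Four modifications can destabilize a short duplex enough that it melts at nanomolar concentrations. Run it on a native gel beside the single strands and compare its melting curve with wild type in binding buffer, remembering that Tm will be lower at assay concentration. Recheck strand concentrations and reanneal, or add GC-rich ends across the whole series.

Next comes the synthesis, since each analog adds a chance of damage or incomplete deprotection. Get an intact mass and HPLC trace, and check the ordered sequences of both strands. If anything is off, remake it with deprotection conditions suited to the most sensitive analog.

If the DNA passes, remeasure wild type, the four singles and the quadruple as unlabeled competitors against one labeled probe, ideally by fluorescence anisotropy. Keep the probe well below Kd. ETS domains can bind very tightly, and too much probe in your original titrations would make the singles all look nearly wild type while hiding substantial costs.

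A gap that survives those checks is probably real. ETS domains read DNA shape and backbone geometry around their core site, so the complex may accommodate one change but not several. Make the six doubles, or start with neighboring pairs if cost matters, and compare each with the sum of its singles. If the doubles are additive, move to the four triples to find where binding gives way.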